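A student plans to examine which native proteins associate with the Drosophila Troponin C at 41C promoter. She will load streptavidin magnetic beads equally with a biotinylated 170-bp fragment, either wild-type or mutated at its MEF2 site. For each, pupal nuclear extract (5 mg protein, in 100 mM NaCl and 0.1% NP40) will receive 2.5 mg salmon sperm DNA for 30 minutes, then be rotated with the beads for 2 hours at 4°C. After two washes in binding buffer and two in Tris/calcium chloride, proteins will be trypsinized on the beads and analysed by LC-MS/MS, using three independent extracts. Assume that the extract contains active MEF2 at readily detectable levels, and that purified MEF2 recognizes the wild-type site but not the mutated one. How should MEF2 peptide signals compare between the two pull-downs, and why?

A misleading result could arise if MEF2 stuck to the beads or to DNA generally, since on-bead digestion reports everything retained. However, both pull-downs contain the same beads and almost identical DNA, so this background should be similar in each and would not create a wild-type preference. To hide a real preference, it would have to rival site-specific binding. That is unlikely with 100 mM salt, detergent and a large excess of competitor DNA. The final low-salt washes should preserve specific complexes, and they come after most free protein has been removed.

A failure that equal bead loading and the mutant comparison would not explain is loss of MEF2 to the competitor itself, because salmon DNA contains MEF2 sites by chance. At roughly one site per several kilobases, 2.5 mg supplies something approaching a nanomole of sites. The bait amount is not given, but a typical load would be roughly tens to a hundred picomoles. The competitor could therefore hold most of the MEF2, leaving perhaps one to ten percent on the wild-type beads. This is a real cost in yield, but it erases the comparison only if recovery falls below detection. With readily detectable MEF2 in 5 mg of extract, a few percent recovered in a much simpler mixture should normally suffice. The competitor also lowers binding to the mutant fragment, preserving the contrast.

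MEF2 peptide signals should therefore be clearly higher in the wild-type pull-down, with low or undetectable signals in the mutant, because only the wild-type fragment offers the high-affinity site. That enrichment, rather than the mere presence of MEF2 peptides, would show that native MEF2 associates with the promoter fragment through this site in vitro. If both signals were unexpectedly weak, more bait or less salmon DNA would be the first adjustment.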